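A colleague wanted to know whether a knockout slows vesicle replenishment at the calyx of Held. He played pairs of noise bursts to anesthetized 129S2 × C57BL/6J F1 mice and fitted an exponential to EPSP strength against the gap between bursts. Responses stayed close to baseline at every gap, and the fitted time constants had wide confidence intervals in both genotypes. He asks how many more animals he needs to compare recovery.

More of these animals are unlikely to help much, because a recovery fit needs depression to recover from. This cross fires spontaneously at around 60 Hz, which probably depresses the synapse before the first burst. A nearly flat curve fits almost any time constant.

Move the allele onto pure C57BL/6J, where spontaneous rates are about half as high or less, and use littermates at 30–60 days with verified hearing. Base the cohort size on cells firing below 20 Hz, expecting them to be a third to a half of recordings.

Use 400 ms broadband bursts at 80 dB SPL, gaps of 40–1280 ms and 4 s sweeps. Normalize the EPSP's maximum rising slope to its pre-sound value, and confirm that quiet controls reach roughly 0.6 in the first burst's last 50 ms. Then fit strength = 1 − A × exp(−gap/τ), where A is the depth of depression, keeping quiet and active cells separate. Wild-type τ should be near 200 ms. Check that firing rates match across genotypes.

The strain evidence is slim, so try a few C57BL/6J wild types before backcrossing.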